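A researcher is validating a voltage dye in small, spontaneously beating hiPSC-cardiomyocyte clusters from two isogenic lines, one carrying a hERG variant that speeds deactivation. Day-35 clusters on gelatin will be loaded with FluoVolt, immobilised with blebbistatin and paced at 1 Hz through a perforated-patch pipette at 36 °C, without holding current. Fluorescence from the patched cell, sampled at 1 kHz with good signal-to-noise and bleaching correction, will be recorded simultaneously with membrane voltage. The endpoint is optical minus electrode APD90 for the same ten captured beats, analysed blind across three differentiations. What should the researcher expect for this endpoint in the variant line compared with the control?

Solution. The endpoint is the difference between two measurements of the same beats in the same cell. Faster hERG deactivation may reduce late repolarising current and lengthen the action potential, but any real lengthening appears in both traces and subtracts out. A difference between lines therefore requires an optical error that depends on genotype.

The first candidate is the dye's response. FluoVolt senses voltage through photoinduced electron transfer, responds in well under a millisecond and is approximately linear over the physiological range. Repolarisation takes tens of milliseconds or more, so the dye should follow either waveform faithfully. Sampling at 1 kHz adds only about a millisecond of timing uncertainty. Any effect of dye or illumination on the cell's actual electrical behaviour is also seen by the electrode.

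The second is the shape of the tail. A small baseline error shifts the 90% crossing by that error divided by the local slope, so slower terminal repolarisation in the variant could magnify it. Diastolic depolarisation, which is expected without holding current, could also make the baseline harder to define. However, both traces contain that depolarisation, and good signal-to-noise with bleaching correction leaves little error to magnify. Slightly greater scatter is more plausible than a substantial shift.

The third is signal from something other than the patched membrane's voltage. Neighbouring cells in a small, coupled cluster repolarise almost together, and fluorescence is taken from the patched cell. Blebbistatin suppresses movement, and although blue light can inactivate it, ten beats require only about ten seconds of illumination. Its own fluorescence mainly adds background, which drops out when each beat is normalised to its amplitude.

The researcher should expect optical minus electrode APD90 to be close to zero in both lines, probably within a few milliseconds, with no meaningful difference between variant and control. This forecast can be held with high confidence even if APD90 itself differs between the lines, and the design needs no addition.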